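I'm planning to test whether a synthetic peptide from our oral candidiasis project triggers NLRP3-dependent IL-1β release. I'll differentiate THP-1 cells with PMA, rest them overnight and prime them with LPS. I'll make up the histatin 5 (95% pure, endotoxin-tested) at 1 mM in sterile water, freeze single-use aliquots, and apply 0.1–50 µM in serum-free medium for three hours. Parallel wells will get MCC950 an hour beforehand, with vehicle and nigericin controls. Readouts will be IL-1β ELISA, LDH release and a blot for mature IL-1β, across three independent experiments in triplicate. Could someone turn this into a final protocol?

Your main interpretive risk is that histatin 5, being cationic, could damage membranes and spill unprocessed pro-IL-1β, which an ELISA may partly detect. Your design already covers this: the blot distinguishes precursor from mature cytokine, and LDH release that persists with MCC950 would point to NLRP3-independent damage. The peptide can also bind LPS, but priming will be complete and the LPS removed before it arrives. Its binding of zinc and copper could contribute to a response, although that would concern the mechanism rather than whether NLRP3 is required.

The stock probably carries trifluoroacetate from purification, reaching somewhat under 1 mM at your top dose. I doubt that matters over three hours in buffered medium. The water dilutes the medium by 5%, probably far too little to activate NLRP3 through swelling, and your vehicle wells will show any effect. PMA itself induces pro-IL-1β and can raise background release, which the rest period and those same wells address. Omitting serum avoids both its LDH and an albumin overload on the blot.

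I would run it as designed. Differentiate with your usual PMA conditions, for example 50 nM for 48 hours, wash and rest overnight. Prime with 100 ng/mL LPS for three hours, then wash into serum-free medium containing 1 µM MCC950 or its vehicle. After an hour, add freshly thawed peptide at 0.1–50 µM for three hours, keeping the inhibitor present and solvent volumes equal. Give the positive controls 10 µM nigericin for the final hour, with and without MCC950. Clear the supernatants, assay LDH fresh against the kit's full-lysis reference, and use the remainder for ELISA and, after concentration, the blot. Average the triplicates and analyse the three experiments as your replicates. A dose-dependent rise in IL-1β with a 17 kDa band, both suppressed by MCC950, would support NLRP3-dependent release.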